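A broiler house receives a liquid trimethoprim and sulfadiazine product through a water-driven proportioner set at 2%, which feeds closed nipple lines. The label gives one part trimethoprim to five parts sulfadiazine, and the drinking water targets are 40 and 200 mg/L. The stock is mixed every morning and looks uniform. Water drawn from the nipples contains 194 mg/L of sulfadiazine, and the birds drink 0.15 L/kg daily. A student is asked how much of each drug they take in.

The 2% setting means that the stock must hold fifty times the drinking concentration, or 2 g/L of poorly soluble trimethoprim.

**1. Can you divide the sulfadiazine result by five?**

No. Trimethoprim may be left behind, probably by precipitation, while the sulfonamide travels on. As little as a twentieth may arrive, even from fresh, uniform-looking stock. That rough figure rests on limited evidence from a different product and cannot serve as a correction.

**2. What should be measured?**

Assay both drugs in the stock and at several nipples, before each renewal and about 1, 4, 8 and 12 hours afterwards. Divide each result by its target. If both start low, the lines are probably filling. If one stays low, it is being lost selectively. For each daily dose, sum concentration times intake per kilogram over the intervals.

**3. What can be reported now?**

Sulfadiazine intake is about 194 × 0.15 = 29 mg/kg daily, if that sample represents the day. Trimethoprim is "not determined", with a footnote that delivery may have been far below the nominal 6 mg/kg.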